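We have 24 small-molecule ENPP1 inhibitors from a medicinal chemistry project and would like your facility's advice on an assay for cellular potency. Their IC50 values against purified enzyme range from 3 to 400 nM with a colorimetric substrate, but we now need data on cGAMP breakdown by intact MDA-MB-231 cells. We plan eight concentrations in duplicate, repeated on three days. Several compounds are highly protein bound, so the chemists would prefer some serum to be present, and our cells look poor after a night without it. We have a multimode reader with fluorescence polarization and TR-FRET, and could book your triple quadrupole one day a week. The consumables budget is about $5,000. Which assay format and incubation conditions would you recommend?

I'd measure loss of added cGAMP from medium with 10% charcoal-stripped FBS by LC-MS/MS, which tolerates serum and avoids compound fluorescence. Ordinary FBS has its own ENPP1, but stripped FBS can lack this activity while still providing protein binding and avoiding starvation. Products may differ, so check that each lot leaves cGAMP nearly intact overnight without cells. If yours doesn't, change lots or use a short incubation in serum-free medium with 0.5% fatty-acid-free albumin.

Grow about 20,000 cells per well overnight in complete medium in 96-well plates, then wash off the ordinary serum and switch to assay medium. Preincubate compounds for 30 minutes, using fivefold dilutions from 10 µM at 0.1% DMSO, then add 1 µM cGAMP in 60 µL total. First run a 1 to 20 hour pilot and choose a time giving 40 to 50% loss, adding cells if breakdown is slow. Include time-zero, vehicle, cell-free and reference inhibitor wells.

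Quench supernatant with three volumes of cold acetonitrile/methanol containing isotope-labeled cGAMP, spin and freeze. Each repeat needs about 450 injections including controls, or 15 hours with a two-minute method, so three bookings suffice if they run overnight. Consumables should fit your budget, excluding instrument fees.

Retest the best compounds in 4% human albumin to measure the binding shift, and in 10% ordinary serum with matched cell-free controls. Expect some reranking, since colorimetric substrates, often assayed at alkaline pH, can misrepresent potency against cGAMP.

If instrument time is limiting, use a competitive cGAMP TR-FRET assay with standards in your medium. Avoid AMP/GMP detection, because CD73 on these cells degrades those products.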